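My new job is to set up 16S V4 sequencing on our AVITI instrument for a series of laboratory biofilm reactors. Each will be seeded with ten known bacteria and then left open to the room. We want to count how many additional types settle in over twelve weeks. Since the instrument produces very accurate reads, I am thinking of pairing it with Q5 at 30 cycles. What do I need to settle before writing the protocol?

I need to separate what happens in the sequencer from what happens in the tube. Chimeras made during PCR are already in the library, and an accurate instrument will read them faithfully. A hybrid of two seeded species could enter my table as a new arrival.

Would Q5 prevent that? No. On simple V4 mixtures at 30 cycles, it can make roughly eightfold more chimeras than AccuPrime while making half as many base errors. Perhaps that is because miscopying a base and leaving a strand unfinished are separate failings, but buffer, cycling conditions or an earlier plateau might equally be responsible. I don't need the explanation to measure the outcome.

I also can't leave it to filtering. UCHIME can miss between a tenth and half of chimeras from 25 cycles upward. Our caller may do better or worse, so I should find out.

First, I'll combine DNA from the ten seed strains and assemble their reference sequences, including any differing 16S copies.

Second, I'll amplify that mixture with Q5 and with the two best starting candidates, AccuPrime and KAPA HiFi, each at 30 and 25 cycles. I'll measure yields and add the libraries to a scheduled run.

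Third, I'll use mothur's seq.error to check reads against all possible hybrids of the references. That gives me a chimera rate independent of our caller, and lets me count its misses.

Fourth, I'll compare errors after denoising, because the more faithful enzyme can still be two or three times better at that stage.

Finally, I'll see how few cycles give enough product from real biofilm DNA, since chimeras build up as cycling continues.

If a candidate gives distinctly fewer chimeras with similar yield and tolerable errors, it goes in the protocol. Otherwise Q5 stays, with the shortest program that works. I'll use the same conditions from week one to week twelve.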